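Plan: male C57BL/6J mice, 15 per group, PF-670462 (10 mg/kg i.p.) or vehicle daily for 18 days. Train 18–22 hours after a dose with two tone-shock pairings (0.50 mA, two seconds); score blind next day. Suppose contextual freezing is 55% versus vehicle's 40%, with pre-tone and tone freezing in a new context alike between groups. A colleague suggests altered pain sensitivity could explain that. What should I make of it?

My colleague's idea has a sensible basis: a shock that feels stronger can produce stronger conditioning, and casein kinase 1δ/ε has plausible links to pain signalling. To explain this result, though, the treatment would have to make 0.50 mA appreciably more aversive, enough to add 15 percentage points of contextual freezing while leaving tone freezing unchanged.

The same two shocks teach both associations, so I'd expect a more painful shock to increase tone freezing as well. It doesn't. That argument would weaken if tone freezing were at its ceiling, and the two measures needn't be equally sensitive to shock strength. Still, two pairings at 0.50 mA is moderate training that usually leaves room for an increase, and I can check that from the actual tone scores. Timing also counts against the idea, because PF-670462 is cleared quickly and little should remain 18–22 hours after a dose. A lasting sensory change from repeated dosing isn't impossible, but nothing here points to one, and reduced pain sensitivity would predict less freezing.

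I also wonder whether treated mice might simply move less or be more fearful generally, perhaps through a shifted circadian phase. An effect large enough to account for the difference should show up in pre-tone freezing in the new context, or during the tone. Both are alike between groups, so I find that unlikely too.

I'd regard altered pain sensitivity as an unlikely explanation and read 55% versus 40% as a selective enhancement of contextual fear memory. That is consistent with an effect on hippocampus-dependent learning, although it doesn't establish the site of action or separate acquisition from consolidation or retrieval. Comparing the shock-evoked activity bursts in the training videos would be an easy way to answer my colleague directly, and I'd expect them to be similar.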